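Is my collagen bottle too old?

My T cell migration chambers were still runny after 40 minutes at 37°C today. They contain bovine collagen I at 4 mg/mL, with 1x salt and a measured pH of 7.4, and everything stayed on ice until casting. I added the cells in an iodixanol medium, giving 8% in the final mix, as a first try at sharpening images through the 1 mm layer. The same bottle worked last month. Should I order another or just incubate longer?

Your bottle is probably fine. Iodixanol interferes with collagen's assembly into fibrils, and 8% is well above the 3% that can already prevent setting. The effect reverses if you dialyze it out, but I would not count on extra incubation.

Start again with cells washed into iodixanol-free medium, and leave it out of the collagen too. Warm the chambers for 30–60 minutes, until they turn cloudy and no longer run. Only then add isotonic iodixanol medium on top. Its index is roughly 1.335 + 0.0016 × percent iodixanol, so matching cells takes about 22% w/v. Refresh it two or three times at hourly intervals, adjust by refractometry and deep image quality, and leave it on while recording.

Three cell-free chambers will check the diagnosis: one plain, one premixed and one soaked after setting. If only the premixed one flows when tipped, iodixanol is the likely culprit. Its effect on finished fibrils is not established, so watch the soaked chamber for a full recording period, then verify that your T cells stay alive and motile.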